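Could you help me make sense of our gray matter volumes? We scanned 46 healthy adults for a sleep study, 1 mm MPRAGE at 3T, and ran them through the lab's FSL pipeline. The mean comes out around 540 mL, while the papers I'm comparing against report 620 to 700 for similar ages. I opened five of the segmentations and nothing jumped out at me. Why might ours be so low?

My best bet is a difference in how the volume is calculated or defined, since the segmentations look fine. I'd check in this order:

- Thresholding can discard partial volume voxels. Run fslstats on the unthresholded pve_1 image with -M -V, multiply the mean by the volume in mm³, and divide by 1,000 for mL.
- The papers may report SPM or normalized SIENAX volumes, which often run higher. Your 540 is also plausible without the cerebellum, so check what your mask includes.
- Standard MNI priors (-a or -P in FAST) can shift gray into white, even when used only for initialization. So can lab priors averaged from MNI-seeded segmentations, or residual bias field. If white matter is high, rerun five scans without priors and inspect the bias correction. If the volumes move, trace a few slices to see which version is closer.

If gray and white are both low, look for overly tight brain extraction. Failing that, run those five through SPM for comparison.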